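A microbiologist naturally assumes that if the clear zone around an antibiotic is empty after two days, none of the plated E. coli mutants is resistant. With sulfonamides, however, resistant mutants grow so slowly under the drug that the plates should be kept for a week.

An immunologist may likewise count killer T cells when the response to a viral vaccine vector peaks. Yet the response to a tumor self-antigen carried by that vector can build for weeks, possibly because it starts from few cells. Both workers borrow a deadline from something quick, and risk discarding something that works.

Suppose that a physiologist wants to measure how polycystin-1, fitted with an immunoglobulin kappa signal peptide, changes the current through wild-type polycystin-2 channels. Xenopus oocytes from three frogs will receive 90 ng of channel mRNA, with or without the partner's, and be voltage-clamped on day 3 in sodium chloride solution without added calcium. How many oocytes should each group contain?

Any sample size calculation presumes that there is a signal by the day of measurement, and this day is the one customary for readily expressed channels. Until a slow process crosses the detection limit, it gives the same reading as a dead one. Day 3 corresponds to the two-day plate, and polycystin-2 to the colony that has yet to appear. Even this dose yields no detectable current at days 3–5, possibly because the channel reaches the surface slowly. Whether the partner brings current forward is unknown, but in the channel-only group more replicates would merely measure background more precisely.

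Move the recordings to day 7, when 90 ng can give measurable wild-type current. Inject spares for a week's culture, include water-injected controls of the same age, and calculate group sizes from the scatter in a day 7 pilot. Do not save time by substituting the overactive mutant F604P. This polycystin-1 construct roughly doubles wild-type current but lowers the mutant's inward current, so run both pilot and experiment on wild type.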